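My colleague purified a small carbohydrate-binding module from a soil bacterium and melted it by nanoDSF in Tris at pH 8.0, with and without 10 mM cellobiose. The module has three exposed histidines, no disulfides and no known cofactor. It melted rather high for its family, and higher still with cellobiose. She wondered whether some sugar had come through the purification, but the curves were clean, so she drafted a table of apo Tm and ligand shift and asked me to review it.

Three exposed histidines at pH 8.0 are potential ligands for stray metal. A protein need not be a metalloprotein to collect zinc from reagents or equipment and carry it through chromatography. Metal bound to the folded state raises Tm without spoiling the curve. Retained sugar is possible, but it should not be the only suspect.

The shift also needs checking, because a 0.1 mol% metal impurity in her cellobiose would contribute 10 µM. The missing control is a comparison of untreated samples with ones in which both protein and ligand have been stripped of metal.

1. Divide the protein and leave half untreated.
2. Wash Chelex resin, which is alkaline when fresh, and equilibrate it in assay buffer until the pH is steady.
3. Gently mix protein, buffer and cellobiose stock separately with about 50 mg resin per mL for an hour.
4. Remove the resin, switch to metal-free plastic, and remeasure pH and protein concentration.
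5. Melt both sets, with and without cellobiose, in triplicate at matching concentration and ramp rate. Do this at every pH in the table.
6. Take Tm(untreated) − Tm(treated) as the treatment effect, and Tm(treated, with cellobiose) − Tm(treated, alone) as the ligand shift.

If the treatment effect stands clear of the scatter, she should verify that about 1 mM EDTA gives a similar Tm and that a second treatment lowers it no further. She should then add back about one equivalent of the suspected metal. Recovery argues against protein damage, and ICP-MS can identify what the original stock contained.

The table should give the treated baseline and describe the treatment. A surviving shift supports metal-independent cellobiose binding. There is too little evidence to predict the outcome, and if neither resin nor EDTA moves Tm, exchangeable metal is an unlikely explanation. Chelation leaves sugars in place, so her original idea would need its own test.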